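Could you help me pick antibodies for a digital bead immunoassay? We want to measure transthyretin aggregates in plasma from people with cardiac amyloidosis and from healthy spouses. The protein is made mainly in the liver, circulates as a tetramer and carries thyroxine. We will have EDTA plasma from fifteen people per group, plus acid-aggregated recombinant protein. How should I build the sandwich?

Start with the fact that the healthy form of your target already has several identical subunits. Aggregate assays often capture and detect with one monoclonal, so that only particles with a repeated epitope register. That excludes monomers, but a normal assembly can qualify just as a pathological clump does.

Here, one subunit of ordinary transthyretin could hold the bead while another binds the detector. The spouses would read high, and you might abandon a real disease marker.

This design fails for plasma p53, probably because of native dimers and tetramers. Capturing with DO-1 and detecting with PAb240, whose epitope appears on unfolding, separates patients far better, although DO-1 detection is brighter on recombinant aggregates.

For transthyretin, that remedy is a hypothesis to test. Capture through a site accessible in every conformation, and try two detectors: the capture antibody itself, and one against a site buried in the folded protein. Run both on all your patients and spouses, with blood collected identically. Use the acid-aggregated material only as a positive control, and keep the pair that separates the groups with the spouses near the blank, even if it is dimmer.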